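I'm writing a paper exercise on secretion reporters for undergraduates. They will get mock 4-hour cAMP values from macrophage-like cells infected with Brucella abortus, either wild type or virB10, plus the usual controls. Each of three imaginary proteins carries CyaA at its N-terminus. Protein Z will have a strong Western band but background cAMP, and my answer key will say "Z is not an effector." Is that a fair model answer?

These readings arise when a CyaA fusion reaches the host cytosol and calmodulin switches it on, so they report on the particular construct. In this infection model, a real effector can give an efficient signal only with CyaA at its C-terminus, while another does better tagged at its N-terminus. Z could be the first kind, strong band and all. Change the key to "Inconclusive; build Z–CyaA and test it in both strains." Then hand out mock values for that fusion, and award the mark for concluding delivery when either orientation exceeds background and clearly falls in virB10.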